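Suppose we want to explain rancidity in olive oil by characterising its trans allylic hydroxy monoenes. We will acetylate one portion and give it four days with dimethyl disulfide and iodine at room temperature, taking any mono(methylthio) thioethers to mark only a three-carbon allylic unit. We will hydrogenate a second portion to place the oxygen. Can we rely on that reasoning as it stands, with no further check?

Yes, you can. Some acetates of this class give mainly two isomeric thioethers in place of the usual bis adduct, and those thioethers do locate the allylic unit. The keto and acetoxy chains from hydrogenation do locate the oxygen. With oxygen at one end of the unit, the double bond joins the remaining two carbons. Reading thioethers alone could misplace that bond or double your compound count, and your second portion guards against this. Minor isomers may stay unresolved because the peaks overlap, so go ahead with both portions and assign the oil's major components.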